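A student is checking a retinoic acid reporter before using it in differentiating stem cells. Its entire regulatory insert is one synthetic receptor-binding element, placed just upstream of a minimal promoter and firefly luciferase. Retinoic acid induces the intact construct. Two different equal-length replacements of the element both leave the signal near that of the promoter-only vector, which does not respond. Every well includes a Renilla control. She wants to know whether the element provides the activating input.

Start with what produces the light. After background subtraction, the firefly signal F is roughly proportional to the amount of plasmid delivered, multiplied by its transcriptional activity. The Renilla signal R tracks delivery, so N = F/R estimates relative activity, provided treatment does not itself alter Renilla expression.

In a natural enhancer, that activity depends on the tested site, the other sites and their interactions. A substitution can then remove one input and also leave a damaged complex that disables the others, or leave a neighboring repressor unopposed. The loss would overstate the need for the site, which is why such substitutions should be compared with deletion of the surrounding region.

Here the insert consists of one element. There is no remaining enhancer to disable and no neighboring enhancer site to repress it. Deleting the region would simply recreate the promoter-only vector she has already measured. The usual comparison therefore applies.

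1. Subtract the background from both readings and calculate N for each well.
2. For each construct, calculate induction as I = mean N with retinoic acid divided by mean N with vehicle.
3. Divide I by the induction of the promoter-only vector. This corrects for treatment effects on the backbone, so a value near one means that the insert adds no response.
4. Repeat in independent transfections and estimate uncertainty across those repeats. Check also that the treated intact construct exceeds the treated empty vector, since induction alone could reflect relief of repression.
5. Compare the intact element with both replacements. Loss of response with two unrelated sequences makes an accidentally created binding site an unlikely explanation.

With the intact construct above baseline and both mutants at baseline, she can conclude that the element supplies activating input in this reporter. No inversions or further deletions are needed.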